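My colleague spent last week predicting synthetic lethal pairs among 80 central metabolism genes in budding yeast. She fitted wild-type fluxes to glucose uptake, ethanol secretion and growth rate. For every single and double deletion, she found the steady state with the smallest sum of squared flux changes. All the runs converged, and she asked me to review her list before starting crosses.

Taken as it stands, the list could call viable pairs lethal and overlook real ones. Multiplying any reaction's coefficients by θ divides its flux by θ, so her distance weights reactions by how they were typed. Switching to absolute differences would leave that fault intact.

I recommend rerunning with Minimization of Metabolites Balance, in which θ cancels:

1. Separate reversible reactions into nonnegative forward and backward fluxes in the model and reference.
2. Calculate each intracellular metabolite's turnover, cofactors included, by adding coefficient times flux over the reactions producing it.
3. Minimize the total absolute departure from wild-type turnovers, under mass balance, bounds and the deletions.
4. Take biomass flux as growth, checking that simultaneous forward and backward flow has not padded turnover.

Rescaling a few reactions, with their bounds and reference fluxes adjusted, should now leave growth unchanged. Her three measurements leave internal fluxes uncertain, so she should also repeat with other references that fit equally well.

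Validation of this method is limited. She should run growth-maximizing flux balance analysis alongside it, expect both to miss most interactions, and let the crosses decide.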